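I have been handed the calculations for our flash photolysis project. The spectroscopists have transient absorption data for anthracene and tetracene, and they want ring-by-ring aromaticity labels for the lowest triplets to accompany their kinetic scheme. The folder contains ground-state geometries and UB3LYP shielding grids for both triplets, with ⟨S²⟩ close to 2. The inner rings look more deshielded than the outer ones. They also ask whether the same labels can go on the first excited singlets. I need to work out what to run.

Above all, I need to recompute the weakly deshielded rings with another electronic structure method. UB3LYP places T1 NICS(1)zz in small acenes about 10–30 ppm above full π-space CASSCF, which includes nondynamic correlation. A nonaromatic ring can thus pass for antiaromatic, and neither a dense grid nor a tidy ⟨S²⟩ would tell me.

For anthracene, I will run state-optimized CASSCF with gauge-including atomic orbitals (GIAO) in Dalton, at the ground-state geometry. Fourteen electrons in fourteen π orbitals is manageable with 6-311G(d). CASSCF can misorder states, so I will identify mine by symmetry and dominant configurations.

Next I will put a probe 1 Å above each ring center, set z perpendicular to the ring, and take NICS(1)zz = −σzz. I want only the orbital contribution, so that I can compare with the ground state. Clearly negative means aromatic, clearly positive means antiaromatic, and within a few ppm of zero means nonaromatic. Ground-state benzene, at about −27 ppm, sets my scale.

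Tetracene needs eighteen electrons in eighteen orbitals, which is probably beyond our budget. There I will run UB3LYP-GIAO and UHF-GIAO with identical geometry and basis, since UHF usually errs the opposite way. I will accept labels they agree on. If modest values straddle zero, I will give both and write "probably nonaromatic," without presenting them as strict bounds. A lone UB3LYP value near +10 ppm settles nothing.

As a check, isotropic NICS(0) and NICS(1) should be near zero for any nonaromatic ring. I won't rely on NICS(0)zz, which can stay strongly positive there. For doubtful rings I will map isotropic shielding, where strong antiaromaticity shows as a deshielded interior with bond shielding weakened and pushed outward.

I must not carry anthracene's offset over to tetracene. The evidence is thin, and the bias may shrink with size. My write-up should also say that the geometries are unrelaxed and that CASSCF lacks dynamic correlation.

The singlets need their own calculations. In the smallest acenes, ¹Lb is far more antiaromatic than T1, ¹La is magnetically aromatic, and either can be S1.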